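Fluorescent reporters are used to show whether a compound triggers the stress response of Bacillus subtilis. With the energy poison CCCP, the signal is half developed in about twenty minutes. With mycophenolic acid it takes about three hours, probably because the action is indirect. A schedule built for the first misses most of the second.

In general, an observation window inherited from a rapid process understates what a slower one can achieve.

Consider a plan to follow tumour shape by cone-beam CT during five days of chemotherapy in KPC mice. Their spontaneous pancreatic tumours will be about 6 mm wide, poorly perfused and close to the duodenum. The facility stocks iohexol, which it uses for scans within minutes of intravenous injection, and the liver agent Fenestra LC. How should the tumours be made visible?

The target is supplied slowly, while local practice is built around speed. Where delivery is sluggish, an immediate test says little about the eventual total. If both agents were tried intravenously on the iohexol schedule, Fenestra LC would be misjudged just as mycophenolic acid is, and the tumours declared impossible to enhance.

Waiting does not rescue every agent: intravenous iohexol clears within minutes without enhancing these tumours. Fenestra LC, however, accumulates in them by an unknown mechanism. At 24 hours their brightness ranges from that of kidney to that of liver, and one dose can last at least six days.

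Because the evidence is sparse, first confirm enhancement in a few mice with known tumours. Inject the supplier's dose intravenously 24 hours before the baseline scan, and image at 60 kV and 0.8 mA with 1440 projections. Contour the entire mass, including dim regions, and expect the border to be brightest by day six even without chemotherapy. Check the remaining contrast before giving any second dose.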